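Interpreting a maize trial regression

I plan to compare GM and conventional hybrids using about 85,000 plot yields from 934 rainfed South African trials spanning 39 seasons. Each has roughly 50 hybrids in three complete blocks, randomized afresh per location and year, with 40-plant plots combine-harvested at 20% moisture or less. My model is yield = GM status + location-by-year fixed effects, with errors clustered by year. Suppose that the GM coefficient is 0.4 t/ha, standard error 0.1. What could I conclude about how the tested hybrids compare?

You could conclude that the tested GM hybrids yielded about 0.4 t/ha more, on average, than the conventional hybrids grown at the same location in the same season. The 95% confidence interval is roughly 0.2 to 0.6 t/ha, and an estimate four standard errors from zero is strong evidence of a real average advantage.

The location-by-year effects remove what entries in a trial share, including rainfall, general soil quality and management. GM hybrids therefore get no credit simply for appearing in later seasons or at better sites. The coefficient comes from trials containing both types. Clustering by year allows for plots and sites experiencing related conditions within a season, so the precision does not rest on treating 85,000 plots as independent.

Blocks within a trial will differ in soil depth or moisture, and your model has no term for them. To bias the coefficient, however, better blocks would have to contain a greater share of GM plots. In a complete block design, every hybrid appears once in every block, so the GM share is the same in all three, and a good block lifts both groups together. Fresh randomization also prevents either type from systematically getting better positions within blocks. Occasional missing plots would barely disturb that balance across 934 trials. Adding block effects would absorb some residual variation while leaving the estimate essentially unchanged, so the model is fine without them.

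The result compares the hybrids as whole products, including both their transgenes and the genetic backgrounds carrying them, and individual hybrids will fall on either side of their group's average. You can report that, in these rainfed South African trials, GM entries outyielded the conventional entries grown alongside them by about 400 kg per hectare.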